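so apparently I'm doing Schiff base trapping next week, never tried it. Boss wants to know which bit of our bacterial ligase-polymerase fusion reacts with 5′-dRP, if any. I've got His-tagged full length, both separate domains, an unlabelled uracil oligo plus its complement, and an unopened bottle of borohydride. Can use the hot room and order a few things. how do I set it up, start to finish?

I'd trap all three proteins side by side on 3′-radiolabelled dRP DNA and run SDS-PAGE. Borohydride makes the transient Schiff base permanent, so the reacting protein becomes radioactive.

Order UDG, APE1, terminal transferase, [α-32P]cordycepin triphosphate or ddATP, the templated dNTP, desalting spin columns and Pol β as a positive control.

Also order two oligos that pair side by side along your whole complement, the downstream one carrying an extra, unpaired 5′-phosphorylated deoxyuridine. This mimics a filled gap. B. subtilis LigD appears to need filling before it removes dRP, and if yours does too, an isolated domain could look falsely negative on APE1-cut DNA.

- Label about 10 pmol of each uracil strand, heat-inactivate the transferase, desalt and anneal with a 1.5-fold excess of its unlabelled partners.
- On the day, treat the original duplex with UDG and APE1 in magnesium buffer for 20 to 30 minutes at 37°C, and the filled substrate with UDG alone. Check cutting on a urea gel and keep the rest on ice, as dRP is labile.
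- Prepare 20 µl reactions with 10 to 20 nM DNA in 50 mM HEPES pH 7.5 and 1 mM DTT. Avoid Tris, which reacts with aldehydes. Run each with and without 1 mM manganese, adding 50 µM templated dNTP with the metal on gapped DNA to allow filling.
- Dissolve borohydride to 200 mM in cold water at the last moment. It releases hydrogen, so keep acid away and open radioactive tubes carefully.
- Add protein to 200 nM, then immediately add borohydride to 20 mM. Also try delays of one and five minutes at 30°C, since reducing too early destroys the substrate and too late misses the intermediate.
- Leave for 30 minutes on ice, heat in SDS buffer and run a 12% gel. Stain with Coomassie, dry and phosphorimage.

Include controls without protein, UDG or borohydride, plus substrate reduced beforehand. A real adduct disappears in all four and runs above the free protein by roughly the labelled fragment's mass. It should also shift with construct size, whereas a fixed band suggests an E. coli contaminant.

If only full length reacts, even on the filled substrate, mix the domains. Confirm any hit by measuring dRP release on a 20% urea gel, because noncatalytic lysines can also be trapped.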